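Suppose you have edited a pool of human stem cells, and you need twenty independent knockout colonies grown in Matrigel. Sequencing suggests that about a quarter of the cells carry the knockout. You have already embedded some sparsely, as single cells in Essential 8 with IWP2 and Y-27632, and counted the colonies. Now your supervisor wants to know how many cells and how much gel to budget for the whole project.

The arithmetic is easy. If edited and unedited cells grow equally well, you need about eighty colonies, plus a margin. Divide eighty by the fraction of cells that form colonies, and you have the number to seed. Every 3,000 cells then costs one dish and 100 µL of Matrigel.

But your whole budget rests on that fraction, and yours is probably needlessly low. Flat culture taught you to trust the ROCK inhibitor. Alone in a gel, in a medium with no albumin, many cells die anyway, and precious edited cells go with them.

So seed in Essential 8 with one percent serum albumin and ten micromolar Y-27632 together. Keep two micromolar IWP2 throughout, and take the albumin away after twenty-four hours. That gets survival into the same range as ten percent CloneR. Albumin may carry lipids or limit oxidative damage, but we don't know the mechanism here.

Nor do all laboratories find the same benefit. Try each additive singly, both together, and CloneR, in three dishes apiece. Count on day five, and build your budget on the condition you will actually use.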